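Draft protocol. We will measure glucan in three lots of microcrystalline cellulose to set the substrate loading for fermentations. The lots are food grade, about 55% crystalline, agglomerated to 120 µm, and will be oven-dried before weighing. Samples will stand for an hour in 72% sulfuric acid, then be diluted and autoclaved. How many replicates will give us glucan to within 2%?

Comments. Moisture is the usual worry at this tolerance, but your drying deals with it. My concern is that a liquid gets a fixed time to enter a compact solid. Anything it fails to reach is omitted from every replicate alike. A reagent directed at the inner side of a cell membrane does this too, giving reproducibly incomplete inhibition until detergent lets it in.

Acid probably enters dense cellulose slowly, so you could underestimate glucan precisely and overload the fermenters. Some coarse grades are incompletely hydrolysed after an hour, even at ordinary crystallinity. Settle this before choosing a replicate number.

1. Ball-mill and dry each lot, and weigh 5 mg portions.
2. Swell triplicates in 50 µL of acid for four hours at room temperature, beside one-hour triplicates, since four hours is only thinly validated.
3. Add 1.45 mL of water and autoclave at 121 °C for an hour with recovery standards.
4. Adopt the longer swell if glucose rises while xylose and mannose hold steady.
5. Set replication from that scatter, but do not claim 2% accuracy if 6–7% of the mass stays unexplained, as it may.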